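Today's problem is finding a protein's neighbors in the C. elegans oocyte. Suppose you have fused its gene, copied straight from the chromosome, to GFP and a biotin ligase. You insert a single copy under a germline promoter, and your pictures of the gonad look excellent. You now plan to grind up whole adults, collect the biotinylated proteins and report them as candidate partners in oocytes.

Check the whole animal for expression, especially the intestine, before you grind anything. The ligase labels proteins wherever it sits, and a lysate keeps no record of tissue.

Why wouldn't the promoter protect you? Because you also copied the introns. Even an oocyte gene can bring along sequences that act elsewhere, and a germline construct can turn up in the gut. Intronic sites for intestinal GATA factors may be responsible, though we don't know that, or how common the problem is. Scan both strands for them, but let the microscope decide.

You will be tempted to call any gut glow autofluorescence. Test that. Take long exposures of tagged and age-matched untagged worms at the same settings, and subtract the untagged gut mean. An excess beyond control variation, specific to GFP and repeated in independent insertions, is probably your fusion.

In that case, rebuild from cDNA with synthetic introns and image again. Otherwise, intestinal proteins can enter your oocyte list, and a control lacking the ligase will not remove them.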